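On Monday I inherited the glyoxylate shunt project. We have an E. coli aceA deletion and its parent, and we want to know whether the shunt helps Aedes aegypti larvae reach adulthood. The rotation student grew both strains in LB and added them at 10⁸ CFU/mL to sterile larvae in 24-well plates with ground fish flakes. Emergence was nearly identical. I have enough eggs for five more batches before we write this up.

I would waste those eggs by simply repeating the run. So many LB-grown cells probably provide metabolites ready-made, whether or not the shunt works. Starting with few cells forces the bacteria to grow on the flakes.

Each batch will therefore include both strains at 10³ and 10⁸ CFU/mL, washed and verified on plates, plus uninoculated wells, all fed equally. Should the parent prove unreliable at 10³, I will find the lowest dose that works. With one first instar per well, I will log adults, stalls and deaths daily until day 14.

I also need viable counts from the water over time and from fourth instars. An aceA mutant might just grow badly on this food.

My binomial model will be adult ~ strain * dose + (1 | batch), with corrected contrasts at each dose. If only the low dose loses adults and counts stay normal, I will suspect masking and complement aceA. Masking is known only for fatty acid degradation, so I may find nothing. I will write "dispensable at this dose on flakes" only if the low-dose interval rules out a meaningful loss.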